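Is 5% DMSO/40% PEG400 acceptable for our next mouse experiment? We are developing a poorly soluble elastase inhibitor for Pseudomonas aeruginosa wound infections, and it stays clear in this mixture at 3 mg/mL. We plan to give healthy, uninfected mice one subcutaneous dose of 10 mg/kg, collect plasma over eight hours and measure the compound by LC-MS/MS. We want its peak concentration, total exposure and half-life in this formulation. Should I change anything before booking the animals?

**Best answer:** Your formulation is a reasonable choice, so go ahead.

That mixture causes trouble when the outcome is bacterial burden, inflammation or gut permeability. Both solvents can inhibit P. aeruginosa at ordinary formulation strengths, and both are anti-inflammatory. Repeated injections can ease disease even when given away from the infection, leaving less for a drug to improve. Your mice are uninfected, however, and you are measuring only the compound's concentration. There is no therapeutic benefit for the solvents to hide.

Run it as a normal pharmacokinetic experiment.

1. Divide dose by dosing volume to get the concentration. At 5 mL/kg, your 10 mg/kg dose needs 2 mg/mL, which is below what you know will dissolve. A 25 g mouse receives 125 µL.
2. Dissolve the compound in the DMSO, mix in the PEG400, and bring it to volume slowly with saline. Sterilize it through a solvent-compatible filter, then assay the filtrate.
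3. Weigh and inject each mouse, recording the exact time.
4. Sample at about 0.25, 0.5, 1, 2, 4, 6 and 8 hours, staggering animals to stay within your approved blood volumes.
5. Quantify against standards prepared in blank plasma, with an internal standard. Make the routine check for ion suppression, which PEG can cause.
6. Read the peak from the concentration curve and calculate exposure as the area under it by the trapezoidal rule. Fit the natural log of concentration against time over at least three terminal points. The apparent half-life is 0.693 divided by the magnitude of that slope.

Report the formulation and route with your results, since absorption depends on both. You do not need bacterial growth curves or an infected pilot to answer this question.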